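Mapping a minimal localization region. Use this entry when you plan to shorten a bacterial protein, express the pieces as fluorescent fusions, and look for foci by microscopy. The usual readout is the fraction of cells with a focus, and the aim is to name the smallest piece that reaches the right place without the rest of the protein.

Calling a piece sufficient from mCherry foci can overstate what it does alone. In E. coli grown in broth, the peptide TlsN localizes with mCherry but barely at all with monomeric superfolder GFP (sfGFP). Glycine and point-mutant controls miss this, as they address necessity. The effect is unproven in other systems, so start each new fragment here.

1. Use monomeric sfGFP with arginine at 206. This is the decisive construct, because it offers no help through dimerization.
2. Add one R206A and one N149Y fusion with identical linker, vector and induction. Both tags dimerize, and either rescues TlsN.
3. Count cells with foci where the full-length monomeric fusion localizes, since unsuitable growth conditions can defeat even dimerizing tags.
4. Confirm intact, similarly abundant fusions and diffuse free tags, because breakdown, dosage or tag clustering could mimic a dimerization effect.
5. Measure function independently, since a localized piece may lack full activity.
6. Record "sufficient" if the monomeric fusion localizes, and "sufficient when dimerized" if it fails while both variants succeed.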